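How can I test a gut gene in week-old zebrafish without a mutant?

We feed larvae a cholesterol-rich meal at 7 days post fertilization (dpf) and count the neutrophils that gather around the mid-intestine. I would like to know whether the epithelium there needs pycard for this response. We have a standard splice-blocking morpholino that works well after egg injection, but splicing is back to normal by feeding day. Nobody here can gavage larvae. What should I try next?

Best answer: Put the morpholino you already own in the fish water at 20 µM. Start at 6 dpf, feed 24 hours later, and keep it present until you count. Give siblings a matched control oligo.

You might expect plain oligo to stay stuck in endosomes, but specialized mid-intestinal enterocytes drink in luminal fluid, and enough reaches the RNA for useful, partial knockdown. Neither gavage nor a carrier is needed. Expect it only in that segment. Evidence is limited, so check splicing by quantitative RT-PCR in gut cells sorted for uptake of a fluorescein-tagged version.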